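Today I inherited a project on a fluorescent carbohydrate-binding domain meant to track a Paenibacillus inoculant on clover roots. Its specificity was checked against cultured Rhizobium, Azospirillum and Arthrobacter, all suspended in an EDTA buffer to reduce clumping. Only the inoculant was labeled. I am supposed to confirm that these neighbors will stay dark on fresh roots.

Bacteria on fresh roots will still have surface material that EDTA can remove, including lipopolysaccharide and any S-layer. If my probe binds there, this screen could have missed it, so all three neighbors remain unresolved.

I will halve every culture, stain with and without EDTA, and compare intact cells against tag-only controls. A neighbor specifically labeled when untreated is a cross-reactor, however dark its treated half. Darkness in both supports no detectable binding. I have no evidence yet that this domain is affected, and the pairs will tell me.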